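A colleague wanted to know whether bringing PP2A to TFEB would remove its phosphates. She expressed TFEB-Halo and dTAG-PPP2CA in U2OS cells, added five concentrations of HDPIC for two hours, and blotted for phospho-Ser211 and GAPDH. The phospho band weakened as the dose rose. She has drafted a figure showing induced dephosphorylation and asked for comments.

Most people would divide the phospho-signal by GAPDH, as she did, but that ratio also falls when TFEB disappears. Chloroalkane bridges such as HDPIC can deplete TFEB-Halo dose-dependently without detectably dephosphorylating it. The reason is not established.

She should first probe for total TFEB. The whole smear divided by GAPDH gives abundance, and phospho-signal divided by total TFEB gives site phosphorylation. A lane treated with lambda phosphatase will show where dephosphorylated TFEB runs, roughly 20 apparent kDa lower.

She should then repeat the doses in lines expressing matched levels of active dTAG-PPP2CA, its inactive H118Q mutant, or dTAG alone. Her claim holds only if a shift or lower phospho-to-total ratio needs both compound and active enzyme. Fading in all three lines means the compound is depleting the target.

In that event, she should keep the phosphatase and replace Halo with bromoTAG. PPP2CA can dephosphorylate TFEB rapidly through the non-covalent bromoTAG-dTAG bridge BDPIC. She can start at 100 nM for two hours, with the same controls.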